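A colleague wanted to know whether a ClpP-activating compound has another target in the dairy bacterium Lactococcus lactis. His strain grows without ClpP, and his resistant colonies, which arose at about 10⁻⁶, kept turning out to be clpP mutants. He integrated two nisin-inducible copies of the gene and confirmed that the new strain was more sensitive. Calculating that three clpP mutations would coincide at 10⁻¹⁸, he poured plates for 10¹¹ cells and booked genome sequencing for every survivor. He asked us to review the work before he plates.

The calculation assumes that each intact copy kills regardless of the others. ClpP, however, works as two stacked rings, and an ordinary missense subunit that cannot assemble properly can trap normal subunits in inactive complexes. One mutation may therefore suffice. He should prepare for 10¹¹ × 10⁻⁶ = 100,000 colonies at his proposed scale. Greater sensitivity shows only that the added copies work.

We recommend the following changes.

1. Measure ClpP in both strains, with and without nisin, each with and without compound. Estimate each locus's share during exposure. If the compound induces the native promoter, that copy may swamp both additions, however balanced they look in untreated cells.

2. Start with a pilot, spreading 10⁷ to 10⁸ cells per plate from independent cultures beside the parent. Allow for 10 to 100 colonies per plate.

3. Determine minimal inhibitory concentrations over a wide range. Use about 10⁴ cells per test, so that fresh mutants rarely distort the reading. Tentatively attribute high resistance to the most expressed copy and intermediate resistance to weaker ones. An intermediate value does not itself indicate another target.

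4. Sequence each copy and its promoter separately in several isolates from each class. Send only isolates with every copy intact for genome sequencing, expecting few or none.

5. Test dominance by adding purified mutant ClpP to a fixed amount of wild type, from equal amounts to a fourfold excess, and measuring compound-stimulated activity. Use an unrelated protein as a control. Confirm mixed complexes with different tags and native-gel immunoblots.

If the pilot frequency matches the parent's, he should rethink the strain before scaling up. Equalizing expression is an untested remedy, and even weak copies can yield resistance. The evidence behind this advice is narrow and comes from another species, so his own pilot should decide.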